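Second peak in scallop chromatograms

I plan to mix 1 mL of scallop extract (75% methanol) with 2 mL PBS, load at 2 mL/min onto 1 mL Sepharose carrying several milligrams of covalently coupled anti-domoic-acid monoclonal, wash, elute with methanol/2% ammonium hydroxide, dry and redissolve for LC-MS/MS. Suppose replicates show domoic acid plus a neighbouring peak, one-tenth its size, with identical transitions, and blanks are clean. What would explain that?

A neighbouring peak with the same transitions makes me think of an isomer, and clean blanks argue against carryover or material shed by the column. I can follow the molecule through to see where one might arise.

Domoic acid first meets the antibody in 25% methanol, with roughly half a minute in the bed. Could that solvent let it slip through? Many immunoaffinity antibodies tolerate this much methanol briefly, and several milligrams of IgG provide nominal capacity for roughly ten micrograms of toxin. Weaker binding could lower recovery or shift the ratio between related compounds, but it would not create a second peak, and the main peak shows that capture is occurring.

Next the molecule is released into ammoniacal methanol and waits to be dried. Base could in principle epimerise the side-chain carbon next to a carboxyl group. However, the carboxyl groups are largely ionised, which makes removing that neighbouring proton difficult, and ammonia is a weak base that leaves early in evaporation. Converting about 9% seems unlikely with prompt, gentle drying, although prolonged heating or ultraviolet exposure would make isomerisation more credible. Meanwhile, contaminated scallops commonly contain minor domoic acid isomers before any cleanup, and these can resemble the parent closely enough to bind the same antibody.

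My reading is that the second peak is a domoic acid isomer already in the extract and captured alongside it, most likely the C5′ epimer, epi-domoic acid, or else an isodomoic acid. The transitions alone cannot say which, so I would match its retention time against a reference material containing those isomers. Running that material with and without the cleanup would also show whether handling adds to the peak, though I expect little change. If it is the epimer, it is conventionally summed with domoic acid for reporting.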